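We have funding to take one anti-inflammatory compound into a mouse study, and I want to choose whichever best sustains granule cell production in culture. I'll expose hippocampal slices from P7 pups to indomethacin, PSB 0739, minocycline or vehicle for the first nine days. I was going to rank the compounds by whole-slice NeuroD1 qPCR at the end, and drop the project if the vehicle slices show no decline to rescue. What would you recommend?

Base the choice on counts of newly born cells. Untreated slices keep a nearly constant NeuroD1 mRNA level while losing roughly nine-tenths of their granule cell production in a week, so your stopping rule could end the project with plenty left to rescue.

Doublecortin (DCX) mRNA, normalized to ribosomal protein S12 and compared with freshly cut slices, reveals that decline in untreated cultures. It cannot safely rank drugs, however. Indomethacin lowers DCX yet slows the loss of POMC-eGFP, a reporter of immature granule cells. PSB 0739 maintains DCX for about a week without maintaining the reporter. Which readout to believe is unresolved, and Hes5 is no dependable substitute.

Distribute each pup's slices across all four arms. On day 7, add 10 μM BrdU for 48 hours, culture for another 14 days, and count BrdU/Prox1 double-positive cells per dentate area, blind to treatment. Label a separate untreated set from day 0 in the same way to show how much production was lost.

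Advance the compound that most convincingly raises those counts above vehicle.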